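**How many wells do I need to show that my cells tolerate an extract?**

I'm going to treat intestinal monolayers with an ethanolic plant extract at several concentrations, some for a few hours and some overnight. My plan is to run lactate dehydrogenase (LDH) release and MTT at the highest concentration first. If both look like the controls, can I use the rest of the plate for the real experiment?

**Best answer**

You need wells for every working dose at every exposure time. An extract can give control-like LDH at a high, precipitating concentration while more dilute samples damage membranes, and an early MTT reading can stay high in leaking cells. How widespread this is remains unknown, so look at your own curve.

Make twofold dilutions in the stock solvent, covering your doses and going well beneath them. Add the same volume of each to phenol red-free medium. Include untreated, vehicle and fully lysed wells, then calculate:

Release (%) = 100 × (treated − vehicle) / (lysis − vehicle).

Alongside, add each dilution and the vehicle to identical amounts of cell lysate. If extract reduces the LDH reading, judge membranes by dye exclusion. Do this even for clear solutions. To gauge precipitation, see how much cell-free absorbance at 370 nm disappears after 4 minutes of low-speed centrifugation.

Now start at the weakest dose and move up until one exceeds your limit, conventionally 10%. If the weakest fails, dilute further. Use only the tested doses beneath that first failure, however good higher ones look, and measure LDH again in the real experiment.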